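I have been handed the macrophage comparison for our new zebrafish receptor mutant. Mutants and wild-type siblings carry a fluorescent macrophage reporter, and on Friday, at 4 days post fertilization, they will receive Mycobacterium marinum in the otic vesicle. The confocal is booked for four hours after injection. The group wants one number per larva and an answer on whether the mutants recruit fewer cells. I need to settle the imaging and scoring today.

My first thought was to trace the vesicle wall and count inside it. That works at 3 days, but by day 4 macrophages enter less readily and gather in the neighboring tissue. Both genotypes could have nearly empty ears even if one recruits far better. Unless I move the injections to Thursday, I need to image and count the vesicle plus a band around it.

No band width has been validated, so I need a pilot with infected and mock-injected wild types of the same age. I will plot macrophage density against distance from the wall, end the band where the curves meet, and fix that width before scoring mutants.

I will record inside and band counts separately and report their sum. The band will also hold resident cells and cells drawn by the needle wound, so each genotype needs mock injections. Net recruitment is the mean infected sum minus the mean mock sum.

The evidence for the age effect is qualitative. I will film a few larvae from one to five hours after injection to see where cells settle, and check that my conclusion holds with narrower and wider bands.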